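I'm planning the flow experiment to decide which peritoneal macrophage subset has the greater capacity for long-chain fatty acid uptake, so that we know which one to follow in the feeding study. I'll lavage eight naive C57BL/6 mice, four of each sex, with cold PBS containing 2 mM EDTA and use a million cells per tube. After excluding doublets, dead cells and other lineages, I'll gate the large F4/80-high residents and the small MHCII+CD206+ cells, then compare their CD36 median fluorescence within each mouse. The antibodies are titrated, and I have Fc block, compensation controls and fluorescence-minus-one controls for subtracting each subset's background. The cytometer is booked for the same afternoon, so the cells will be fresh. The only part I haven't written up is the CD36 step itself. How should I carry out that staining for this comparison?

CD36 staining will tell you how much receptor is on the surface, but you are choosing a subset by how much fatty acid it can take up. CD36 also binds oxidised lipoproteins and apoptotic cells, so a resident macrophage may carry plenty of it for clearance work. Meanwhile, fatty acids can enter without it, and their accumulation depends heavily on being trapped by acyl-CoA synthetases and esterified. The large residents also have more membrane, so they could be brighter at the same receptor density. I would not trust the CD36 ranking to match the uptake ranking.

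Your controls deal well with other problems. The fluorescence-minus-one tubes account for the subsets' different autofluorescence, Fc block limits receptor-mediated antibody binding, and comparing within each mouse removes much of the variation between animals. Fresh cells and a lavage without enzymes make epitope loss unlikely. You would probably get a sound measurement of CD36 and still risk following the wrong cells.

Since you will have live cells that afternoon, you can measure uptake with a fluorescent long-chain analogue such as BODIPY FL C16. That changes how we should think about your reagents. Some CD36 antibodies obstruct ligand binding, and warming antibody-coated cells can internalise the receptor, so staining first could alter the very thing you want to measure. Serum or albumin in the staining buffer binds fatty acids, which would reduce the available probe during the pulse, although it is useful afterwards for removing probe from the cell surface.

So I would make uptake the deciding measurement and keep CD36 as a supporting marker. Wash out the lavage buffer, resuspend the cells in warm serum-free medium, and add probe at a fixed ratio to fatty-acid-free BSA for a few minutes. Stop with ice-cold BSA buffer and wash. Only then add Fc block, followed by your panel, including CD36, for about 25 minutes on ice in the dark, leaving the green channel free for the probe.

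Take two precautions. Run a short time course beforehand so that your pulse falls in the linear range for both subsets, and include a matched tube pulsed on ice to estimate each subset's background binding. Then choose the subset with the higher corrected uptake per cell within mice. The probe is an analogue, but I am fairly confident it will guide you better than CD36 alone.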